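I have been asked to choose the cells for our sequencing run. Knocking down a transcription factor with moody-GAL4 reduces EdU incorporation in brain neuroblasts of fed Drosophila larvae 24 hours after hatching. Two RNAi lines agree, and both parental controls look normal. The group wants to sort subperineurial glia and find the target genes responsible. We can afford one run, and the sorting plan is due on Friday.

Before choosing cells, I need to know where the knockdown happened. In the brain at this age, moody-GAL4 reaches most subperineurial glia but also nearly half of neuropil glia. Either or both could cause the defect, so I could spend our budget sequencing the wrong population. Both hairpins share the driver, so their agreement cannot settle this.

Those proportions rest on limited evidence, and I should check our stock. I will cross it to UAS-histone-RFP, match our age, food and temperature, stain for Repo and image whole hemispheres. With RFP hidden, I will classify every glial nucleus by position and morphology. Then I will calculate the labeled fraction of each subtype and the share of all labeled nuclei that are subperineurial.

If neuropil labeling is substantial, I will repeat the knockdown with a verified GAL80 line protecting those cells. A persisting defect would support sorting subperineurial glia. If that cannot be done before the run, Friday's plan will collect both populations separately and describe the requirement as lying in moody-GAL4-expressing cells.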